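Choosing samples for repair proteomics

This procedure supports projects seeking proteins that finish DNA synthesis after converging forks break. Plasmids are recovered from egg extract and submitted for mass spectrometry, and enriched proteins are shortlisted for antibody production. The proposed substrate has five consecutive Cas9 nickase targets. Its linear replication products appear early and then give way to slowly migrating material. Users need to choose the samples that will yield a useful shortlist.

1. Change the substrate first. Stacked Cas9 targets can suppress completion even while linear DNA disappears, so your shortlist could describe stalled repair.
2. Alternate six tet operators with five same-strand Nb.BsmI sites at a 23 bp repeat. Nick, then gel-purify to remove the enzyme.
3. Bind Tet repressor for an hour and supplement the extract with it to inhibit ligation. Leave it out of no-collapse controls.
4. Submit time points when normalized synthesis across the nicks is rising above 1 − f/2, where f is the measured collapsed fraction. Intact daughters supply that much without repair.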